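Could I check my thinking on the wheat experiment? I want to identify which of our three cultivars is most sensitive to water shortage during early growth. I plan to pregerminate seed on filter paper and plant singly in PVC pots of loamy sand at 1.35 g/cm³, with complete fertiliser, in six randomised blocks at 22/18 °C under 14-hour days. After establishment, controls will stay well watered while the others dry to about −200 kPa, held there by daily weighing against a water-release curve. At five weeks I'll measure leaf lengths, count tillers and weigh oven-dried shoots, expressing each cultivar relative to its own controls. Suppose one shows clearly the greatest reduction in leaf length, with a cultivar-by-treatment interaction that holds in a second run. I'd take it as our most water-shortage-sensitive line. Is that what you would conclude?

Water leaving these pots changes two things for the plant. What remains is harder to extract, and the increased suction pulls soil grains together, making the soil harder to penetrate. Wheat roots meeting strong soil can signal the shoot to slow leaf elongation and tillering even when water is adequate, and cultivars can differ in that response.

Your bulk density is moderate, so the wet controls should offer little resistance. However, loamy sand can retain enough water among its finer particles to strengthen considerably at −200 kPa. The cultivar with the greatest leaf reduction might therefore be the one most responsive to hard soil. A second run would reproduce that effect just as faithfully as a response to water shortage.

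Other routes concern me less. A larger cultivar draws water faster, but daily weighing limits the difference, and young plants should add little to pot weight. Top-ups wet the surface first, making −200 kPa a nominal average, though all cultivars share that regime. Drying slows nutrient delivery, which complete fertiliser should cushion. Comparing each cultivar with its own controls handles inherent stature, while your tiller counts and shoot weights will show whether shorter leaves mean less shoot growth or merely redistributed growth.

I would conclude that this line's leaf growth is the most sensitive to drying of this particular soil, with a real risk that hardening contributes to the ranking. I am fairly sure the design cannot separate the two causes, but less sure that the order would change. Before calling it your most water-shortage-sensitive line, I would make one addition: compare the cultivars at the same matric potential in a medium that stays mechanically weak, such as loose vermiculite with its own release curve. If the same cultivar suffers most there, your interpretation becomes much safer.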